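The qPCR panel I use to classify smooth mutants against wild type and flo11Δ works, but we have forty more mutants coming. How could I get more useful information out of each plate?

I'd spend fewer wells on technical replicates and more on independent cultures and genes that distinguish mechanisms. If your replicates usually agree within about 0.2 cycles, screen with single wells and repeat only the ambiguous samples.

- Start with FLO11 and two validated references, such as ALG9 and TAF10. A 96-well plate then holds fourteen mutants, wild type and flo11Δ in biological duplicate. Drop one mutant to fit no-template and no-RT controls, and all forty take four plates.
- Check your existing data for targets that always move together, and keep one from each group.
- Use the freed wells for a second panel. FLO8, MSS11, TEC1, SFL1 and NRG1 are reasonable candidates for mutants with low FLO11, although normal mRNA does not exclude altered regulator activity. Losing FLO11 can itself lower TEC1, so a drop matching that in flo11Δ need not mean an upstream defect.
- Consider adding a smooth reference that largely keeps FLO11 expression, such as cis3Δ, after checking both traits in your background. Changes shared with flo11Δ but absent from this reference may reflect reduced Flo11 rather than smoothness.
- Keep the continuous ΔΔCq values and cluster the profiles, because a two-way classification hides intermediate and novel types.
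- Run aliquots of the same wild-type cDNA on every plate so that batches are comparable, and keep medium and colony age fixed.

Smooth mutants with normal FLO11 mRNA deserve particular attention, since they may affect Flo11 processing or an independent pathway. Sequence FLO11 in those first, then take one or two representatives per cluster to genome sequencing or RNA-seq.

Before extracting anything, patch all forty on glycerol to flag petites, and do a plate-washing assay for an almost free adhesion score.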